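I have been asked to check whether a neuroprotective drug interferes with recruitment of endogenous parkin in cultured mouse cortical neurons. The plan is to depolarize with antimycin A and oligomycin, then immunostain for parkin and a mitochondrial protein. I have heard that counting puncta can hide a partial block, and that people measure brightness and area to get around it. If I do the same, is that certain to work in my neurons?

No, though it is worth trying. In SH-SY5Y cells overexpressing tagged parkin and given CCCP, intensity and area detect partial inhibition by kenpaullone that mean count can miss. I am changing the cells, the stimulus, the drug and the source of parkin, and any of those could change which measure works best.

Fortunately, one set of images supplies all three. For each neuron I will count the puncta, add up their areas, and divide their mean fluorescence by that of the remaining cytoplasm. The size filter has to admit large clusters. Neurons lacking puncta have zero area and an undefined ratio, so their frequency goes in the report. I also want to see the mitochondrial stain, as a drug that rearranges mitochondria might move area and intensity without affecting recruitment.

A response to depolarization alone will not qualify a readout. I will compare effect sizes across unstimulated, fully stimulated and partly inhibited wells on at least three plates. If nothing resolves the partial response, I will revisit segmentation and try later time points. Otherwise, I will test the drug with a measure that does.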